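Regressing diffusion MRI on stained brain sections is meant to reveal which tissue feature shapes the scan. However, regions where nerve fibres fan out also tend to contain less myelin. A slope fitted to fanning alone carries both effects and can favour the wrong explanation, so the stain measures must be fitted together.

In general, a predictor takes credit for any omitted influence that travels with it.

Exercise

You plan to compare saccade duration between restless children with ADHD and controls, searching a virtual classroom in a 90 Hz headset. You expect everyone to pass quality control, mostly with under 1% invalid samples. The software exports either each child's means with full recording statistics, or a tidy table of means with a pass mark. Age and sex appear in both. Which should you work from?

Solution

A pass mark hides variation that may travel with the predictor. Diagnosis corresponds to fibre fanning, and lost samples to the omitted myelin. At 90 Hz a saccade occupies only about five samples, so even brief gaps probably truncate or split it. If restless children lose more data, their shorter measured saccades could be credited to ADHD.

Take the full export, because small, unequal losses can undermine a difference among recordings that all pass. Fit `duration ~ group + age + sex`, then add `percent_invalid` as a continuous term. It belongs there even if ADHD causes the loss, since disrupted tracking is not eye behaviour. Check that the groups overlap in loss, and report both estimates with confidence intervals. If the difference fades, write that it cannot be separated from tracking quality.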